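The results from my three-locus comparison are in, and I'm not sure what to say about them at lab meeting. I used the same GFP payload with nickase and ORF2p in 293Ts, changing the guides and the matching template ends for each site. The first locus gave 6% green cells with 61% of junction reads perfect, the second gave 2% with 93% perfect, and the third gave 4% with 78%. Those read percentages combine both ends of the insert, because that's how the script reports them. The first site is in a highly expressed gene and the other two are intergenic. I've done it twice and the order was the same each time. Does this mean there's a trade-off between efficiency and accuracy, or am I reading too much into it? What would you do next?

You're reading a little too much into it. The ranking looks repeatable, but three sites fall in exactly opposite order one time in six by chance, and locus, guides and template ends all changed together. The expressed gene might also make GFP easier to detect, and green cells can include off-target insertions.

At lab meeting, show both replicates and say, "Efficiency and junction accuracy vary by site and design. The most efficient was the least precise, but we haven't established a trade-off." The first site may still yield the most correct cells. Multiplying gives roughly 3.7%, 1.9% and 3.1%, though those are only crude indices because perfect reads don't equal perfect alleles.

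First, split the existing reads by end and classify the errors. A pooled 61% could mean both ends are mediocre, or one is perfect and the other is 22%. I'd expect the first-strand end to be worse, as ORF2p can apparently prime on the poly(A) tail. Poly(A) or vector additions there would point to that, while truncations at the other end suggest incomplete synthesis or faulty joining. If those additions dominate and your primer binding sites are short, try about 30 nt, which may improve accuracy without costing efficiency.

Then measure both junctions by ddPCR, and try two or three guide pairs with matched templates at each of the first two loci, in triplicate with a no-guide control. Keep binding site lengths the same across guides. If accuracy falls as insertion rises within a locus, a trade-off becomes credible. If one design improves both, use it.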